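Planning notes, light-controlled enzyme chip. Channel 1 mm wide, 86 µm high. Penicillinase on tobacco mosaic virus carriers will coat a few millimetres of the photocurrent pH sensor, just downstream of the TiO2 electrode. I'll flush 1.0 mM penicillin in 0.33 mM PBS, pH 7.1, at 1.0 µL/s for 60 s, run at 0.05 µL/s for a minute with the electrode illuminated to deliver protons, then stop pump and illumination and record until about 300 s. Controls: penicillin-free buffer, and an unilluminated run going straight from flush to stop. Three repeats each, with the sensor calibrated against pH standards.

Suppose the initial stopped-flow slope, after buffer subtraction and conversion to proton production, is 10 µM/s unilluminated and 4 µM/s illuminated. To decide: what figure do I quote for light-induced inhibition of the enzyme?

Only the illuminated run includes slow flow, which could let product accumulate before the stop. However, the channel holds 0.086 µL per millimetre, so liquid crosses a 3 mm enzyme patch in roughly 5 s and is replaced about twelve times during that minute. Even at 10 µM/s, it gains only about 50 µM of protons and loses 5% of its penicillin by the outlet. The enzyme stays near saturation, and the pH falls by roughly 0.1–0.2 units averaged over the patch, which is small against penicillinase's broad optimum. Neither change could cut the rate to 40%. Quote 60% light-induced inhibition, (10 − 4)/10, with the spread across the three repeats.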